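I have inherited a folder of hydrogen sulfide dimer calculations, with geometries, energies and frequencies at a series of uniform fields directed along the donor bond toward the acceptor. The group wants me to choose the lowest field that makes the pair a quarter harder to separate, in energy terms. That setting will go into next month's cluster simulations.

Most people would start by looking for where the contact shortens or stiffens. But length can plateau as binding grows, and stiffness measures curvature, so I could choose the wrong field.

I need an optimized, dipole-aligned monomer at each matching field, giving D(F) = 2E_monomer(F) − E_dimer(F). Zero-field monomers would inflate the gain. I will find where D first reaches 1.25D(0), if it does, and sample more closely there.

The donor red shift is my qualitative cross-check above roughly 0.5 V/Å. Near that field it can suggest a gain that is absent, so D determines my choice.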